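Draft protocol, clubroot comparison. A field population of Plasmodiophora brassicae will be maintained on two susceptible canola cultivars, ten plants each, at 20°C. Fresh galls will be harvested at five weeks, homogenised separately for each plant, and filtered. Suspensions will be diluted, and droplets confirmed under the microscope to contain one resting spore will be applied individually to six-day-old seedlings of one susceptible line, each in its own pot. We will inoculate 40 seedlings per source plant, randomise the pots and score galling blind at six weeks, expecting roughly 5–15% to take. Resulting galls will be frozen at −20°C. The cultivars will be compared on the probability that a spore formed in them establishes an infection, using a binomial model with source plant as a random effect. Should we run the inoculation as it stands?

Single-spore inoculation is normally used to obtain isolates, where failures cost only pots. Here the failures are data, so what matters is whether anything besides the spores could make them differ between cultivars.

Storage would be a candidate, since freezing could damage one batch more than another, but your inoculum is fresh and only the resulting galls are frozen. Differences in spore yield drop out because every seedling receives one verified spore. Recipient susceptibility is shared through the single line, while randomisation and blind scoring deal with bench position and judgement. Some viable spores will fail to reach a root hair, but that should affect both groups alike, leaving a fair comparison under your assay conditions.

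Five-week galls may contain immature spores, and the cultivars could differ in maturation or in the pathogen genotypes they favour. Those are ways in which the host could affect the infectivity of its spores, however, so they belong within the comparison you describe, at that harvest age. Nor do you need to separate failed infection from failed gall development, provided galling remains your definition of establishment.

That leaves the low take. You have 400 seedlings per cultivar and expect about 20 to 60 galls in each group, or two to six per source plant. An occasional plant with no successes is no problem for a binomial model. Keeping the homogenates separate gives you ten true replicates per cultivar, and the random effect respects that. At a baseline of 10%, you have a good chance of detecting a doubling unless variation among source plants is large, although a difference of a few percentage points would remain unresolved.

None of this gives me a reason to change the design, and I am fairly confident that it measures what you intend. Run the inoculation as it stands.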